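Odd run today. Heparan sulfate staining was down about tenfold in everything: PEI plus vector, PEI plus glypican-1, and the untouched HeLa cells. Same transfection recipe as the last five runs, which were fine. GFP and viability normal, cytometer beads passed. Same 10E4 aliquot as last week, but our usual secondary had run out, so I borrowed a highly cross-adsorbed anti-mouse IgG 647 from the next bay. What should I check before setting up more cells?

It's almost certainly the borrowed secondary. 10E4 is a mouse IgM, which a highly cross-adsorbed anti-mouse IgG will recognise poorly. That fits the same drop appearing in your untouched cells.

1. Read the label on your old secondary. It was probably anti-IgM, or a broader anti-IgG (H+L) that caught IgM through its light chains.
2. Borrow or order an anti-mouse IgM (mu chain specific) in 647. Start at about 2 to 4 µg/ml for 30 minutes on ice, then titrate.
3. Stain spare, untransfected HeLa with 10E4 and split them between the anti-IgM and the borrowed antibody, with a secondary-only control for each. A restored signal with anti-IgM settles it.

If you still have today's samples, either fixed or cold and healthy, wash them and add the anti-IgM. The 10E4 may well still be bound, so you could rescue the comparison within this run. Don't use the original readings for quantification.

Should anti-IgM also look dim, try a fresh 10E4 aliquot and check that the red channel settings match last week's. Your transfection recipe can stay as it is.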